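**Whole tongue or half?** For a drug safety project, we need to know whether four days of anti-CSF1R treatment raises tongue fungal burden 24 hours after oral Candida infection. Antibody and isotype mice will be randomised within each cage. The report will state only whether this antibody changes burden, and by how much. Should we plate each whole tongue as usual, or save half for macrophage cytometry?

**Best answer.** Cage differences in microbiota would normally come up first, but your randomisation covers those.

What catches my eye is a supposedly cell-selective treatment used outside its familiar organs. It can hit other cells bearing its target, whose functions then get ascribed to the intended ones. Indeed, in infected tongue this short blockade removes Langerin⁺ dendritic cells, which resemble macrophages by CD64 staining, while Langerin⁻ macrophage-like cells remain near control numbers. The cause is unknown.

That may well happen in your mice, but it creates an error only when you attribute the outcome to a cell type. You are reporting the antibody's net effect, which the comparison measures whichever cells respond.

Plate the whole tongue, since halving adds sampling noise. Weigh, homogenise, plate serial dilutions, and report the difference in log CFU per gram with its confidence interval.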